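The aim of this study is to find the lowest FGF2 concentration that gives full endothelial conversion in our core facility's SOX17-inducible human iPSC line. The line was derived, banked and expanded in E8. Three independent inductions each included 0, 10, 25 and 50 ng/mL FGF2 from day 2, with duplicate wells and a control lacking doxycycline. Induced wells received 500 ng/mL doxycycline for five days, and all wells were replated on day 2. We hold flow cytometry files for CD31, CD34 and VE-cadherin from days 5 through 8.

**Starting cultures.** A dose curve can level off at needlessly low purity when stem cells enter induction from an albumin-containing medium such as mTeSR1. In that case, several passages in E8 should come before dose optimization. This line has been in E8 since derivation, so the concern does not apply and we will analyze the titration as an ordinary dose response.

1. We will exclude debris, doublets and dead cells, using the same gating strategy for every file.
2. We will set marker thresholds from staining controls and confirm that wells lacking doxycycline show little conversion.
3. We will take the percentage of live single cells positive for both CD31 and CD34 as the primary outcome. VE-cadherin will be supporting evidence, since it and CD34 can appear in incompletely converted cells that lack CD31.
4. We will average duplicate wells within each induction and treat the three inductions as the independent replicates.
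5. We will plot purity over days 5–8 and select the day with the highest mean across the FGF2-treated conditions. All doses will be compared on that day, with the other days also reported.
6. We will plot purity against dose for each induction and calculate each dose's paired difference from 50 ng/mL, with a confidence interval. Wells without FGF2 will show what SOX17 achieves alone.
7. We will provisionally choose the lowest dose whose mean lies within five percentage points of the best mean. We expect a plateau near 25 ng/mL. If the intervals are too wide to support a choice, we will add inductions.
8. We will confirm the chosen dose in a fresh batch and check acetylated LDL uptake, tube formation and TNF-α-induced ICAM1.

The recommendation will apply to this line under its existing culture routine, and it will make no claim about forming perfusable vessels.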